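Anyone labelling virus-like particles would assume that a brighter preparation means better-labelled particles. Yet membrane vesicles purified along with them can capture almost all the dye, so the overall glow greatly exaggerates what the intended particles carry.

Similarly, activity that disappears when an enzyme solution is shaken with a solid support is usually scored as bound enzyme. Some may simply have been inactivated in solution. Both totals include an uncounted source.

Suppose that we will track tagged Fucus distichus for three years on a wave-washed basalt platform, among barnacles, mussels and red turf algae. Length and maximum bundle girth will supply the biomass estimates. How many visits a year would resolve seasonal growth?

Bundle girth also pools its sources, so anything extra inflates the target.

| Total | Credited to | Also includes |
|---|---|---|
| Glow | Particles | Vesicles |
| Lost activity | Binding | Inactivation |
| Girth | Fronds | Possibly mussels |

Frequent visits might therefore chart mussel settlement as seasonal growth. They might also multiply handling damage, which neither laboratory case predicts.

In Ascophyllum, mussels enlarge maximum girth, and undoing their threads breaks shoots. Length with girth 2–3 cm above the holdfast fits less well but stays repeatable. Whether this Fucus needs the same treatment must be checked before scheduling. Measure spare fouled plants before and after cleaning. If they narrow or tear, calibrate length with and without basal girth against cleaned mass, and space visits so that expected growth exceeds the better predictor's error.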